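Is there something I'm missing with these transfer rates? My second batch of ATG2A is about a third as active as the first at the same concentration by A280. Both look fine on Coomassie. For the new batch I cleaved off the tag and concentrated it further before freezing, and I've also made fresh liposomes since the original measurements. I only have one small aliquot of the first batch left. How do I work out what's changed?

You've changed both the protein and the liposomes, so first run both protein batches side by side on the new liposomes. Rehearse with batch two, then thaw the old aliquot once and compare initial rates in small volumes, with a buffer control. If both are slow, suspect the liposomes. If the gap remains, it's the protein.

1. Aggregation during concentration is my best bet, and Coomassie won't show it. Look for scattering at 320 to 340 nm, then spin hard and remeasure concentration and activity. If it has aggregated, repeat size exclusion and freeze the peak with minimal concentration in about 10% glycerol.

2. The tag may have been helping. If it was a His tag and your liposomes contain nickel lipid, this becomes the top suspect, because you've removed a membrane anchor. Compare cleaved and uncleaved protein from one prep.

3. The liposomes may differ in size, composition or concentration. Compare Triton fluorescence with your old records, check size by DLS, and remake them from fresh stocks if needed.

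4. The same A280 may not mean the same amount of ATG2A. Recalculate the extinction coefficient without the tag, check A260 for nucleic acid, and run both batches on one gel.

Save a few microliters of batch one for that gel. If it's still unclear, split your next prep to test cleavage and concentration separately.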